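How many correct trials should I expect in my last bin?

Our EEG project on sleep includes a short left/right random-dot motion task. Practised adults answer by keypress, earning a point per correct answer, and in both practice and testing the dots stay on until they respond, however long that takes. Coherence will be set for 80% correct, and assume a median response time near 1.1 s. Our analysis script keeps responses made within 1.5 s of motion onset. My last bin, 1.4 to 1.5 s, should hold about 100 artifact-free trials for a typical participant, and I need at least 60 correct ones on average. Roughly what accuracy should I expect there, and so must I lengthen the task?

Start by locating this bin among all the responses. With a median of 1.1 s and a typical right-skewed spread, 1.4 to 1.5 s falls around the 70th to 80th percentile. These are ordinary, somewhat slow decisions, well short of the far tail where long lapses of attention collect.

It is tempting to expect hurried guesses just before 1.5 s, but that limit exists only in your script. Participants face no deadline, the dots keep supplying evidence, and correct answers always earn a point. Discarding later responses changes nothing about the trials inside this bin.

Next, ask whether slower answers are less accurate anyway. If people gather evidence of constant quality until they reach a fixed level of certainty, accuracy is the same at every response time, here 80%. In practice, evidence quality varies between trials and people may relax their standard as time passes. Both lower the accuracy of slow answers, but only 0.35 s beyond the median, the likely cost is a few percentage points.

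At 75% accuracy, 100 trials give 75 correct, with a sampling standard deviation of about four. Your average would fall short only if accuracy dropped below 60%, an implausibly steep decline here. The trial count matters more. A bin this narrow holds roughly 5% of responses, so 100 trials implies around 2,000 overall, which is a lot for a short task, although 80 in the bin would suffice.

Expect about 75% accuracy, or roughly 75 correct trials out of your 100. I am confident that clears an average of 60, so do not lengthen the task on accuracy grounds. Just check that your planned total, which needs to be around 2,000 clean trials, supports that estimate of 100.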